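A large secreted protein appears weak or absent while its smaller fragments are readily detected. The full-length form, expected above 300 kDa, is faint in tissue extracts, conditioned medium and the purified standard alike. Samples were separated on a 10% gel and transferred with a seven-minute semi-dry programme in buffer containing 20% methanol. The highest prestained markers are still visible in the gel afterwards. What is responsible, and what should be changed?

Incomplete transfer is responsible, as the retained markers and faint purified standard indicate. A 10% gel traps large proteins, methanol shrinks its pores and removes SDS, and seven minutes is too short.

Use a 3 to 8% Tris-acetate gel, or a 6% Tris-glycine gel if the fragments are large enough to stay on it. Wet-transfer to 0.45 µm PVDF at 30 V overnight at 4°C, with 5 to 10% methanol and 0.05% SDS. If only semi-dry equipment is available, use the more porous gel with an extended high molecular weight programme.

Stain the gel afterwards with Coomassie to confirm transfer, and add a second membrane to catch fragments passing through. Disregard earlier ratios of fragment to full-length protein, which overestimate cleavage.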